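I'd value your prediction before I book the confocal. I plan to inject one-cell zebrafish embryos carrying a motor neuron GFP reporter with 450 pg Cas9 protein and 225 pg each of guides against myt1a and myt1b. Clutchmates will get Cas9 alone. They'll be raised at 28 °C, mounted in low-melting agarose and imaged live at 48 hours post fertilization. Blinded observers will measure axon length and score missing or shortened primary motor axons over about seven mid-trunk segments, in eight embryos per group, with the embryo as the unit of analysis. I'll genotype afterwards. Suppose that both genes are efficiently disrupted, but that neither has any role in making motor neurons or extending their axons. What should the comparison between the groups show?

The main way for irrelevant genes to produce an apparent axon defect is developmental delay. Cas9 alone controls for injection and protein load, but not for DNA cutting, so the guide group could lag slightly. Primary motor axons leave the spinal cord at roughly 17 to 24 hours and extend at roughly 10 to 20 μm per hour, covering a ventral path of about 100 to 150 μm by around 30 hours. Imaging at 48 hours leaves a margin of well over half a day. A plausible lag in healthy injected embryos is a few hours at most. That could matter at 24 hours, but missing or truncated axons at 48 would require a delay obvious from pigmentation and body shape.

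Reagent load is a second consideration. At about 160 kDa, 450 pg of Cas9 is roughly 3 fmol, while 450 pg of single guides totals roughly 14 fmol. Cas9 is therefore limiting, with about a fivefold guide excess. These amounts are within the range embryos ordinarily tolerate, and cutting at two loci is unlikely to kill enough motor neurons to leave gaps.

The measurement also approaches a ceiling. By 48 hours, secondary axons have joined the primary tracts, so a general motor neuron reporter may conceal the loss of an individual primary axon. That limits sensitivity to subtle or transient defects, but cannot create a defect when the genes have no role.

The comparison should therefore show no meaningful difference. Both groups should have similar axon lengths and normal projections in essentially all of the roughly 56 segments scored per group, with any occasional irregularity unrelated to editing. A small lag might shift length by a few percent through trunk size, probably within the variation among eight embryos. The confocal session can be booked as planned.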